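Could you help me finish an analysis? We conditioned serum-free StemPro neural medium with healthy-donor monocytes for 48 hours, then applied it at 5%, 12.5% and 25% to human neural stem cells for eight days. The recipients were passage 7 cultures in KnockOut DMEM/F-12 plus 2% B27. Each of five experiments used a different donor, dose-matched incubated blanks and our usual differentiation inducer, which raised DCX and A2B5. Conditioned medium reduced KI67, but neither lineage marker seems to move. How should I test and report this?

You can analyse this as an ordinary dose-response experiment. Falling KI67 with flat lineage markers can mislead when the recipients are in Neurobasal/B27, which can mask differentiation, or have been passaged long enough to lose their glial response. Yours were at passage 7 in KnockOut DMEM/F-12 with B27, and your inducer shows that both markers could rise. The data you have will do.

1. Complete the routine quality checks. Review the monocyte viability records, apply the same staining thresholds to treated and control wells, and inspect total nuclear counts for signs of cell loss.

2. Calculate the percentage positive for each marker in each well, then average technical replicates within each experiment. Your independent sample size is five.

3. Plot each dose against its own blank, joining values from the same experiment. This separates the contribution of the monocytes from that of the StemPro medium.

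4. For each marker, fit percent positive ~ conditioning × dose + (1 | experiment), leaving out the inducer wells. Each experiment had its own donor, so that random effect covers both sources of variation. Check the residuals before trusting the fit.

5. Estimate the difference between conditioned medium and blank at each dose, with 95% confidence intervals adjusted for multiple comparisons. Show the inducer response separately for scale.

6. Compare the DCX and A2B5 intervals with the smallest increase you would consider meaningful. If they exclude it, you have an informative negative result. If they are wide, describe the estimate as imprecise.

If the analysis confirms your impression, report that conditioned medium reduced proliferation without detectably increasing early neuronal or glial markers over eight days. Give the line, medium and passage as you normally would, and keep the claim to those conditions. These stains do not address terminal differentiation or what happens in the brain.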